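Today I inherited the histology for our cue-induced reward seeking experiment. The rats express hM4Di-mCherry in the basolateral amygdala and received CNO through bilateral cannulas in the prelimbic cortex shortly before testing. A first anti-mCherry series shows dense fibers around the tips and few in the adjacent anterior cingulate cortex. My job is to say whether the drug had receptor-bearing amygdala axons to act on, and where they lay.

The main thing is to map each injector tip against the hM4Di-mCherry fibers in that same rat. Their overlap answers the question.

I would hesitate over this stain if the ligand had been systemic. A receptor fusion can leave some axons undetected, and those axons can still lose output when their cell bodies are inhibited. But our CNO went into the cortex, far from the amygdala cell bodies. It acts through receptor on nearby axons, and receptor location is exactly what the fusion reports. I can use the staining directly, with no need for a second projection map from free mCherry.

I will work through the brains in the usual order.

1. I will confirm cell-body expression in both amygdalae and note any spread into neighboring nuclei, since that determines whose axons I am looking at.
2. I will stain the remaining frontal sections together, include tissue without virus for background, and keep the imaging settings fixed.
3. I will find the deepest point of each injector track and plot it on the atlas.
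4. I will measure the fraction of labeled area in a fixed window beneath each tip and in the adjacent cingulate cortex, avoiding damaged tissue that autofluoresces.
5. With the behavioral results hidden, I will apply our placement and expression criteria to every rat.
6. I will check the infusion records for volume, leaks and backflow, because the stain cannot tell me how far the drug spread.

If the placements hold up, I will write that CNO was delivered to prelimbic sites containing dense receptor-bearing amygdala axons, with little detectable receptor in the adjacent cingulate cortex. How strongly release fell would take a physiological measurement, but these sections are enough for the question I was given.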